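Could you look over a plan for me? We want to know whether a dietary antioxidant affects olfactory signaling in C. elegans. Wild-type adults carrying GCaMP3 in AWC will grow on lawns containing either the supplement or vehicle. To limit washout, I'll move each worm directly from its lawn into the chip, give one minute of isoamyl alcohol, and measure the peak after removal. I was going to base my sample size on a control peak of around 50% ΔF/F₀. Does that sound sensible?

With direct transfer, I would predict a control mean near zero. Being fed can turn this response off altogether, leaving you no peak for the supplement to reduce. Extra animals won't solve that, so build in time off food.

Start with vehicle worms, using different animals after 0, 15, 30, 60 and 120 minutes on bacteria-free plates. Take the earliest time that responds consistently, and base your sample size on those peaks and their spread. Not every lab finds the same dependence on feeding, so check my prediction against your zero-minute animals.

To limit washout, put supplement or vehicle in the holding agar too. Then test both treatments fed and starved, with no fewer than ten worms each, matching lawn-to-stimulus time between treatments, chip time included. The fed groups matter because a response appearing only with supplement could reflect reduced eating or altered feeding-state control.

Measure (F − F₀)/F₀ against a fixed baseline and compare individual peaks with buffer-only switches. Include starved vehicle worms every day to show that the rig is working.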